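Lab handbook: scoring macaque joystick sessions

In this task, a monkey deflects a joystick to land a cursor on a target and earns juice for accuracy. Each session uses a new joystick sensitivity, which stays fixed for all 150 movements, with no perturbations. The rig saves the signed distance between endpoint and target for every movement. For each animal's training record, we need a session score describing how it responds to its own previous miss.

1. Restrict scoring to the session's steady state. The large, same-signed errors made while learning the sensitivity would otherwise dominate the fit and lower the score.
2. To locate it, fit a bisquare-weighted, intercept-only regression to the final ten errors. These weights limit the influence of stray movements.
3. Calculate the 95% interval width, 2·t(0.975, n−1) times the standard error, for those n movements. Repeat with eleven, twelve, and so on up to 150. Select the narrowest, because the interval tends to shrink until learning trials enter.
4. Plot the selection and reject it if errors drift or sit away from zero. The search returns something even when the monkey never stabilized.
5. Using only those movements, robustly regress next-minus-current error on current error, with an intercept. Log the negated slope as the score, along with its confidence interval and trial range.
6. Score shuffled copies too, since uncorrected independent noise scores about one.
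7. Refit from a slightly later start and look for agreement, because the selection rule rests mainly on simulations.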